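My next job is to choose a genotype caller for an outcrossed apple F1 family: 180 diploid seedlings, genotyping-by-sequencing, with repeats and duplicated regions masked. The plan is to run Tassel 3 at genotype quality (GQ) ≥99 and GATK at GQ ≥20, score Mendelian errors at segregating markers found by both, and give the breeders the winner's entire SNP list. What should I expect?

Everyone will ask about apple's duplicated genome, but the mask already addresses that.

What bothers me is that I'd be testing a select subset and vouching for everything. Most of what gets examined has nothing to report, and a tiny failure rate multiplied by that majority can make a long list of fictions. I remember something similar in genotyping single nuclei from amplified transcripts. Even well-supported molecules can give too many mutants, possibly through amplification and barcode errors, and some turn up in lineages that should have none.

My equivalents of those lineages are sites where both parents are homozygous for the same allele, and the plan never scores them. So I expect a near tie, which could lead me to hand over a badly inflated list.

In cassava, Tassel 3 at GQ ≥99 can make roughly thirty times more false SNPs than GATK at GQ ≥20, probably because it ignores base qualities. For apple that's only a suspicion. To settle it, I'll take all sites called in at least 80% of seedlings and classify them by observed heterozygosity. Below 0.2, every minor-allele call is an error. From 0.2 to 0.8, I'll count minor-allele homozygotes and inconsistent parents where minor allele frequency is at most 0.37, and homozygous parents otherwise. Above 0.8, I'll count homozygous progeny and heterozygous parents. Then I'll vary GQ and compare callers at matched mappable yield, giving monomorphic-site errors their own plot.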